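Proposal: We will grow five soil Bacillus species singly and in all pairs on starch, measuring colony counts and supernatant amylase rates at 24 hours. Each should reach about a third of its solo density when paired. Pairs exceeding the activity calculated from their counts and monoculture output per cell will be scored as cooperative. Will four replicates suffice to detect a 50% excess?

Review: The replicate number depends on the null expectation, and this one assumes that output falls in step with the number of producers. Wherever production has a ceiling, a population can lose many members and still reach it. Accumulated amylase can behave this way, probably because breakdown products repress expression.

If your species fall to a third but stay on their plateaus, pairs that merely compete will show about three times the expected activity. All would be scored as cooperative, and more replicates would only strengthen your confidence in the error.

Because per-cell scaling can invent interactions, spend the first cultures on calibration. Grow all five species alone to final densities spanning their solo and paired counts, holding starch and harvest time fixed. Fit rate against density n as V = un/(K + n), with plateau u and half-saturation density K, and compare a proportional fit. After confirming that rates add in mixed supernatants, sum the curves at the paired counts, keeping the plain monoculture sum as a benchmark. Then choose the replicate number from the combined assay, counting and fitting errors.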